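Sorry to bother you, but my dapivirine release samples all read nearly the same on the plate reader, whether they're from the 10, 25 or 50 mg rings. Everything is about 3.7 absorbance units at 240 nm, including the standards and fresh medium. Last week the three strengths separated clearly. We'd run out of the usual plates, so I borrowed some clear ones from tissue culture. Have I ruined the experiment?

Almost certainly not. Tissue culture plates are usually polystyrene, which absorbs strongly at 240 nm, so even fresh medium hits the reader's ceiling.

1. Read an empty borrowed well. A similarly high value confirms it. If it reads low, remake the medium and check the reader settings.
2. Reread your retained samples, standards and blanks in a UV-transparent plate or quartz cuvette, or use HPLC. Subtracting the blank won't rescue saturated readings.
3. Use the original tubes if possible, since plated samples may have evaporated or lost drug to the plastic. If those wells are all you have, transfer them to capped glass vials now.

Keep changing the ring medium on schedule. While awaiting plates, refrigerate samples sealed and dark, then warm and mix before reading.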